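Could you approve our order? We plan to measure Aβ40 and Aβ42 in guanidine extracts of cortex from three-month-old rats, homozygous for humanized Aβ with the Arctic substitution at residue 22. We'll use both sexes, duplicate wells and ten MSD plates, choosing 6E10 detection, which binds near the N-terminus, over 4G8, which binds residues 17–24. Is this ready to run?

Your detector seems to have been chosen by where it binds. An intact site is only one contributor to sensitivity, alongside background, accessibility and the forms of the target present, and an altered site may still bind well enough.

Here, avoiding residue 22 could mean buying the less sensitive kit, and losing scarce Aβ below its quantification limit.

In young homozygous Arctic knock-in mouse brain, the 4G8 panel is reportedly the more sensitive, despite the mutation in its epitope. The evidence is thin and the cause unknown, so for rats it's only a suspicion. Before ordering ten plates, try both kits on one pooled extract. Titrate from 1:20, matching guanidine in the standards. Choose whichever stays quantifiable at the greatest dilution with acceptable linearity and spike recovery, judging Aβ40 and Aβ42 separately. If you need absolute concentrations, calibrate with synthetic Arctic peptides.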